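Dear colleague,

A gene editor would naturally assume that a glowing cell is a corrected cell. Yet when the fluorescent reporter has its own promoter, it can shine while the inserted gene beside it makes almost no protein, possibly because one promoter suppresses the other. Only staining for that protein settles it.

A malaria researcher can be similarly misled by cysts in a mosquito's gut. In hot conditions, many of those infections never get to the salivary glands, so the count greatly exaggerates infectiousness. Both researchers have evidence that something began, and take it as evidence of completion. That brings me to your project.

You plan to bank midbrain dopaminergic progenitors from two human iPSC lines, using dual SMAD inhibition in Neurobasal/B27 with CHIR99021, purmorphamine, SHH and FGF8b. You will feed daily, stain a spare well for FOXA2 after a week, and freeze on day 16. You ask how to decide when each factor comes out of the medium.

Your spare well reports a beginning too, and it will look equally good whether or not the later steps succeed. FOXA2 is your glow or your cyst, and EN1 co-expression is the nearest thing to the missing protein or infected gland. Were you to remove purmorphamine on seeing FOXA2, trusting the cells' own SHH, you could bank far fewer midbrain progenitors than your labels claimed.

Unlike the gene editor, you may need no redesign. Simply continuing purmorphamine can markedly increase EN1-positive cells, although we don't know why. FOXA2, LMX1A and OTX2 percentages won't reveal the difference.

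Start 2 µM purmorphamine and 100 ng/mL SHH on day 1, and keep both until freezing. The evidence is slim, so compare one-week purmorphamine withdrawal in at least three differentiations per line, with all else equal. Bank from the schedule that reliably gives the largest EN1/LMX1A double-positive fraction while retaining FOXA2 and OTX2.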